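A spot on a peptide array stains faintly after treatment with a phosphate-removing enzyme, and is scored as a substrate. Yet many spots also fade with an enzyme that cannot catalyse anything, for reasons still unknown. A buffer blank misses this, because it lacks everything that comes with the protein. Any reference that omits the whole agent invites such misattribution.

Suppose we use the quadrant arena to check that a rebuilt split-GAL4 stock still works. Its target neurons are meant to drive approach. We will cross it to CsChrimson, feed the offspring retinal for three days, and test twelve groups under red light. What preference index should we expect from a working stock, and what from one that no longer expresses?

This check reads function from the response to a complete assembly, whose other parts may give a signal anyway. A non-expressing stock is our dead enzyme, light preference is the fading spot, and zero is the buffer blank. Although no shared mechanism is implied, a failed stock could pass.

Empty split-GAL4 flies carrying the effector can score reproducibly above zero. Expect a non-expressing stock to resemble them, and a working one to exceed them. The offset has no established universal size, so measure it.

1. Cross both empty hemidrivers to the same effector stock. Don't substitute empty conventional GAL4, which can lack the attraction.
2. Match rearing, retinal and illumination, and interleave the groups.
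3. Average (lit − dark)/total over the final five seconds of both lit periods, swapping quadrants between them.
4. Pass the stock only if it reliably exceeds the control. Against an attracted control, read zero as relative avoidance.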